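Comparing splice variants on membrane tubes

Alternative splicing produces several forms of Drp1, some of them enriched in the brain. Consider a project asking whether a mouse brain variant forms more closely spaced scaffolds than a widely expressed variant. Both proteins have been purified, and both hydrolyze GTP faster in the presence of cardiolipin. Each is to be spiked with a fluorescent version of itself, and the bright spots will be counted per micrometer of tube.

Spot counts are meaningful only if each fluorescent version works unaided. Normal behavior of a spiked sample proves little, because unlabeled molecules can build functional scaffolds that remain dark. Unequal damage from labeling could then pass for a splicing effect.

For each variant, assay soluble, unaggregated probe by itself beside its unlabeled parent. Follow phosphate release with malachite green at 37 °C, using 1 µM protein and 1 mM GTP, with and without 100 µM lipid as 25:75 cardiolipin:DOPC liposomes. Divide the first rate by the second, reject ratios close to one, and examine the absolute rates as well. Next, confirm that the pure probe remains on tubes after a ten-minute incubation and a wash. Mix only probes that pass both tests.

Human isoform 3 suggests what to expect. Routine Alexa 488 maleimide labeling nearly erases stimulation, whereas BODIPY-FL iodoacetamide can keep it but may aggregate the protein. GFP at either end can cost over half the activity, though a C-terminal monomeric EGFP fusion is usable at 1:1 with unlabeled protein. Findings differ among laboratories, so compare candidates afresh for each mouse variant.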